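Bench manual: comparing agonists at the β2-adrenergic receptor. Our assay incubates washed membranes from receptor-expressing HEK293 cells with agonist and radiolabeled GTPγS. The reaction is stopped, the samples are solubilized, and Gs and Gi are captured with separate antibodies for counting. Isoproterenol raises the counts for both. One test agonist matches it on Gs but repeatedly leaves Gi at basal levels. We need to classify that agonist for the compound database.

These counts arise when an activated receptor prompts a G protein to release GDP and bind labeled nucleotide. When that exchange takes place with a receptor in detergent, one response can disappear for want of a bilayer, and the comparison must be repeated in lipid. Here exchange took place in cell membranes, and solubilization came afterward. The ordinary reading therefore applies.

1. Subtract nonspecific counts and compare each agonist with basal for the same G protein by Dunnett's test, since Gs and Gi have different backgrounds.
2. Verify that isoproterenol gives a clear Gi signal in each run, so that a flat response is informative.
3. Compare full concentration curves with those of isoproterenol on both pathways. This separates a true preference from low potency or generally weak efficacy.
4. If the difference holds, register the agonist as favoring Gs relative to isoproterenol in HEK293 membranes. Naming the reference and system defines the scope of the claim, and no reconstitution experiment is required.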